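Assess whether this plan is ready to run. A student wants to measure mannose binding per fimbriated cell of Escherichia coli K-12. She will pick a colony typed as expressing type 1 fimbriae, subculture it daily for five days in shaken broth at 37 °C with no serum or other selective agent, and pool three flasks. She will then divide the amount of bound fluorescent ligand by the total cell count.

Model answer. The plan lets a test on the ancestor vouch for cells dozens of generations later, apparently because nothing has been added that would favour another type. However, an absence of selection is no guarantee of stability. If cells flip between heritable states unaided, a population started in one state drifts towards a blend.

Type 1 fimbriae are controlled by an invertible promoter. Cells that have turned it off would enter her count while contributing little binding, so she would underestimate binding per fimbriated cell. A positive agglutination test wouldn't expose this, since the remaining fimbriated cells could still produce it.

The size of the error in her flasks needs checking, and a calculation from switching rates is no substitute. Clonal Borrelia hermsii, which varies by another mechanism, fails to stay one serotype even in mice without antibodies. The little evidence available indicates that most cultures are detectably mixed by day 10, beyond what the rates suggest, for reasons still unsettled. Harvesting earlier is the recommended response, with day 3 only a provisional choice because its support comes from immunocompetent mice.

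Her plan needs a similar revision before it runs. She should save a sample of the starting colony, and follow promoter orientation through a pilot by PCR and digestion, looking for both patterns in one lane. She should then use the earliest culture that supplies enough cells, count the fimbriated fraction in each flask by immunostaining, and divide specific binding by the number of fimbriated cells, since this switch can be so fast that even the earliest cultures are far from pure.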